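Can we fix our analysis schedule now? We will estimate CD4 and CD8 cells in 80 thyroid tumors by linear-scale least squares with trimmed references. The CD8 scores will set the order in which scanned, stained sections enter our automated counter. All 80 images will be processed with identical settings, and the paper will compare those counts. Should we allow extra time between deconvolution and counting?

Your fit makes two similar profiles divide one signal, so whatever inflates one can deflate the other. Genes that are extreme in tumors can do this despite reference trimming, giving correlations of -0.3 or below. Anyone interpreting such scores should first remove each tumor's top signature gene throughout and refit until r exceeds -0.3.

That distortion could well occur in your cohort, but your scores only arrange a queue. Every image gets counted in the same way, so even a completely wrong order yields the same final data. Run the fit once, and schedule the counting to begin directly afterward.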